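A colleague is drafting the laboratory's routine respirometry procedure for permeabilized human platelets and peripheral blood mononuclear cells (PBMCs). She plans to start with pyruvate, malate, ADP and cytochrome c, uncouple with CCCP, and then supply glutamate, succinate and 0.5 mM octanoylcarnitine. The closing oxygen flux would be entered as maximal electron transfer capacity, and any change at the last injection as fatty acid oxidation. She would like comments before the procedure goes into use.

The draft needs one substantial change, which is to take octanoylcarnitine out of the uncoupled run. It assumes that another substrate can only raise respiration or leave it alone. In fact, flux can fall after this late addition, both in PBMCs on NADH-linked substrates plus succinate and in platelets on pyruvate and malate. The closing rate would then understate capacity, and her figure for fatty acid oxidation would be negative. How often and how far flux falls is unsettled, but little is lost by omitting the step.

I suggest dividing each sample between two chambers. The first measures electron transfer capacity.

1. Add 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c to the permeabilized cells.
2. Titrate CCCP until another step brings no further increase.
3. Add 10 mM glutamate and 10 mM succinate.
4. Record the stable flux as capacity on those substrates.

The substrates belong in the report because platelets reach a higher rate on a fuller mixture that includes glycerophosphate and early octanoylcarnitine. If she ever adds glycerophosphate to uncoupled platelets, she must titrate CCCP again, as they will need more to reach their maximum.

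The second chamber stays coupled and measures fatty acid oxidation.

1. Add 1 mM ADP and 0.1 mM malate, and record the steady flux.
2. Add 0.5 mM octanoylcarnitine and then 10 µM cytochrome c, and record the flux again.
3. Subtract the first reading from the second.

She can use octanoylcarnitine at this early point, since ADP-stimulated rates on pyruvate and malate are similar with or without it in both cell types.

I recommend adopting the procedure once the last injection is deleted and the coupled chamber is written in.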